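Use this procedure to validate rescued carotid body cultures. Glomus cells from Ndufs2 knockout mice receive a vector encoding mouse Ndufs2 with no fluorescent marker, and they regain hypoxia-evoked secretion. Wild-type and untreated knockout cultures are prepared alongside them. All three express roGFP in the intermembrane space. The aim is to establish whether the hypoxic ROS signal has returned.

An intermembrane space signal can mislead when a different enzyme, such as matrix-facing NDI1, substitutes for complex I and changes where ROS arises. That situation calls for a matrix probe. Here the vector supplies the missing mouse subunit and rebuilds the native enzyme, so the standard measurement answers the question.

1. Keep the intermembrane space probe, because it directly reports the signal you want to restore.
2. Image each cell before, during and after exposure to about 15 mmHg oxygen, so that it provides its own baseline.
3. Subtract background and calculate R = F400/F484, which corrects for differences in probe abundance.
4. Calculate ΔR = R(hypoxia) − R(baseline) from frames taken before reoxygenation, because returning oxygen changes the signal.
5. Confirm recovery and add 0.1 mM hydrogen peroxide, so that drift or an unresponsive probe is not mistaken for biology.
6. Compare the three cultures. A reversible rise in rescued and wild-type cells, with little change in untreated knockouts, shows that the signal has returned.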